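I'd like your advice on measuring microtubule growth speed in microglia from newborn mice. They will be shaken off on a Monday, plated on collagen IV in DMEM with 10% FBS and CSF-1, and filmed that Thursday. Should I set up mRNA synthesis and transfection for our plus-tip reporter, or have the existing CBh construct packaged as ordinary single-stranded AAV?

Your choice turns on whether a rule about a family of methods holds for every member. Such rules blur the exceptions, so a tight deadline can make a workable method look impossible. Here, "AAV needs a week in microglia" would send you off to develop a transfection protocol you may never need.

The off-the-shelf capsid AAV-DJ can label these cultures within two days, at the modest, uniform level that tracking requires, without measurably raising inflammatory markers. This is unexplained, and other labs report mixed outcomes, so make your first week a trial.

On Tuesday, add 5 × 10^4 genomes per cell, with further wells at a third and at triple that dose. On Thursday, count green cells, look for discrete comets, and harvest wells to compare inflammatory transcripts with untreated and LPS controls. Take up mRNA only if that trial fails.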